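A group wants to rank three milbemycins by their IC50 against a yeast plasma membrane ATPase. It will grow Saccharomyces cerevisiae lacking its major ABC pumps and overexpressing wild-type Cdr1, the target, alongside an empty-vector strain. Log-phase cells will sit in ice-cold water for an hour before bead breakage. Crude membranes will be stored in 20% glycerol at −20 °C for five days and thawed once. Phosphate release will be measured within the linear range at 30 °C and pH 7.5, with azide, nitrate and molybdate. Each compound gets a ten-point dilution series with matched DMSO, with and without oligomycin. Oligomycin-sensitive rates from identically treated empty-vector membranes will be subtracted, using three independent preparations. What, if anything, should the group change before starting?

The cells first spend an hour in ice-cold water without glucose. That should let Pma1, the dominant competing ATPase, relax into its less active state, while the cold slows the trafficking that could send Cdr1 to the vacuole. I see that step as helpful.

Bead breakage then gives plasma membrane mixed with mitochondrial and vacuolar fragments. Mitochondrial ATPase could masquerade as Cdr1 because both respond to oligomycin, but azide suppresses it, and the empty-vector subtraction should remove most of the remainder. Nitrate covers the vacuolar enzyme, molybdate covers phosphatases, and pH 7.5 further disfavours Pma1. Some Cdr1 may face inward in sealed vesicles, which costs signal equally for all three compounds.

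In storage, the membranes could lose activity. However, five days in glycerol with one thaw is mild treatment for a wild-type protein still in its own lipid. Modest loss would shrink the uninhibited rate without much moving the concentration that halves it, so I see no reason to insist on a colder freezer.

Once added, the milbemycins could bind Cdr1, dissolve in surrounding lipid or stick to plastic. They are hydrophobic, so their free concentrations will depend on how much membrane is present. That makes the IC50 values specific to these conditions, but still useful for ranking. Any inhibition of background enzymes is accounted for, since the control membranes receive the same dilution series.

Finally, phosphate could come from spontaneous ATP breakdown or the reagents themselves, but those contributions cancel between wells with and without oligomycin. Linear rates make substrate exhaustion unlikely, and three preparations will show whether the order repeats.

I would start as planned, simply running all three compounds side by side at the same membrane protein concentration within each preparation. I am fairly confident that this design will rank them correctly, although compounds whose differences fall within the variation between preparations should be reported as tied.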